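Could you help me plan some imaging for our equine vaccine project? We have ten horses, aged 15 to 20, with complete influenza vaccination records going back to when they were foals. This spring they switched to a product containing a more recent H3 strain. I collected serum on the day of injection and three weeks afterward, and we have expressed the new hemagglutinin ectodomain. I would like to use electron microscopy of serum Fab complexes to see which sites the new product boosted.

Start with those records, because they tell you which other proteins you need. The new product may recall antibodies raised by earlier vaccines. Avidity lets memory cells respond to a poor match, but their Fabs may not stay on it through purification, so the new hemagglutinin alone could undercount boosting.

Express trimers matching the foalhood vaccine and a distinct later strain, if the records show one. Pair both bleeds with each trimer, including the new one, in separate tubes, since you cannot distinguish strains in stain. Three antigens means six complexes per horse.

For each, leave about 500 µg of Fab/Fc digest with 10 µg of trimer for 16–20 hours at room temperature. Purify by size exclusion and stain straight away. Call a site boosted when it appears or increases between bleeds on the same antigen, then merge the calls across antigens.

Support for this is limited and comes from people, and the miss rate within one subtype is unknown. Try three horses first, keep the antigens that add sites, and test those sites by competition with paired sera.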